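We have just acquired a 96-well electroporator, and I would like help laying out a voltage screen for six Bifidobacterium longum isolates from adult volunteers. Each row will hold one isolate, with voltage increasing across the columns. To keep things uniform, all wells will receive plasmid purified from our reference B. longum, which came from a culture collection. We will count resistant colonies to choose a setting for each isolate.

Change the DNA source before tuning voltage. The reference strain's methylation may miss the sites each isolate restricts, and it may add targets for enzymes that cut methylated DNA. That second mechanism is inferred, but plasmid from another strain of the same species can perform worse than unmethylated plasmid. A whole row could fail at every setting for this reason.

Verify the construct in a cloning strain, retransform it into dam⁻ dcm⁻ E. coli, and purify your common stock from that host. Ordinary cloning strains will not do, because they methylate DNA too. Make an exception for an isolate only if you have its own restriction-deficient derivative with methylation intact, or a donor verified as compatible.

Nobody knows how widespread the penalty is. Once you have a workable voltage, test equal masses of both stocks in triplicate on one cell batch per isolate, including no-DNA wells. Divide colonies by the product of micrograms used and fraction plated. Keep the reference donor only for isolates in which it outperforms the unmethylated stock.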